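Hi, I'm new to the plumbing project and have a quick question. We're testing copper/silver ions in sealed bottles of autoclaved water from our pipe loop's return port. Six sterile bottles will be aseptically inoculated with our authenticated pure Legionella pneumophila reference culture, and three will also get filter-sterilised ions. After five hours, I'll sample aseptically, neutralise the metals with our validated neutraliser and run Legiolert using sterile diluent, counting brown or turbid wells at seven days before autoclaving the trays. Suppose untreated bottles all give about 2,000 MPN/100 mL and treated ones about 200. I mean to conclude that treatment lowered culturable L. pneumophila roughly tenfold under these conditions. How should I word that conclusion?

Your wording depends first on whether a brown or turbid well really means L. pneumophila. Other bacteria in plumbing water can occasionally turn Legiolert wells positive, but you are autoclaving the water, adding an authenticated pure culture and keeping everything afterwards sterile. There is no credible source of another organism, so you can name the species without identifying what grew in the wells.

Next comes whether the drop happened in the bottles or in the trays. Carried-over copper and silver could keep acting during the seven-day incubation, but your validated neutraliser deals with that. Cells may also decline just from sitting in water, but the untreated bottles sit for the same five hours, so they are the right comparison. Metal-stressed cells might remain alive without growing, which would undermine a claim about killing. Your word "culturable" already allows for this.

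As for the numbers, 200 against 2,000 is a 90% reduction, or one log. Individual MPN estimates are imprecise, but a tenfold gap repeated across three separate bottles per group is well beyond ordinary counting scatter, and "roughly" conveys the right precision. Autoclaving can alter water chemistry, and a suspended reference strain may respond differently from pipe biofilm, but you are limiting the claim to the conditions tested.

If the results come out that way, you can confidently write: "In autoclaved return-port water inoculated with a reference strain, five hours of copper/silver treatment lowered culturable L. pneumophila roughly tenfold relative to untreated controls (about 200 versus 2,000 MPN/100 mL by Legiolert; three bottles per group)."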